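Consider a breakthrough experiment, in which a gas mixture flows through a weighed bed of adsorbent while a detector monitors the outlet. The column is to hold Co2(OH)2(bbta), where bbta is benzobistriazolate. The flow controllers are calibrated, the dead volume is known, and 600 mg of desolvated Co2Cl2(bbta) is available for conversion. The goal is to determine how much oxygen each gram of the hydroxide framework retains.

The calculation divides by the mass of the entire bed, so bulk purity matters. A packing that is one tenth nonporous solid reads about one tenth low. The customary KOH exchange can introduce just such a solid, Co(OH)2, probably because concentrated hydroxide removes cobalt from the framework.

Prepare the packing with 1 M aqueous ammonia, which maintains only a few millimolar hydroxide. Give the 600 mg three successive 24-hour soaks at room temperature, each in a fresh 600 mL, filtering between them. Follow with daily changes of water for at least three days, until the liquid is no longer basic. Collect the yellow-orange powder, rinse it with methanol, and evacuate it for 12 hours at 160 °C. Load the column under nitrogen.

Experience with these bases is limited and differs between laboratories, so verify the packing before use. Measure residual chlorine to establish exchange. Establish purity separately by searching the diffraction pattern for Co(OH)2, obtaining a CHN analysis, and confirming a BET area near 1470 m²/g.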